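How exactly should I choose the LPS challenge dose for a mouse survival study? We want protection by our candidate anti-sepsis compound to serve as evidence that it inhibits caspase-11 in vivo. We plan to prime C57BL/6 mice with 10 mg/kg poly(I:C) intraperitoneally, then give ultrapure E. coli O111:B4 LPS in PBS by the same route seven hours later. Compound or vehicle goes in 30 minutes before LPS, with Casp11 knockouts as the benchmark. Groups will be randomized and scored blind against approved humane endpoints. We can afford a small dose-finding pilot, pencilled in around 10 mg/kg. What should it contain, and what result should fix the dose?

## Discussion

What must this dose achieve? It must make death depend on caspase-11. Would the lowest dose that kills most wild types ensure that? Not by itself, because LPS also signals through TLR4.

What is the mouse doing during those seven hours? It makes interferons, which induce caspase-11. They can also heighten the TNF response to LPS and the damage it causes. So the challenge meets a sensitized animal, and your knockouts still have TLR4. So what would their survival prove? Only that caspase-11 is necessary. It is tempting to assume that because priming induces caspase-11 without TLR4, death no longer needs TLR4 either. That doesn't follow. At a moderate dose both may be required, and a pure TLR4 blocker would then match your benchmark.

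Which animal tests that assumption? A primed Tlr4 knockout does. If it survives a dose, protection at that dose is ambiguous.

Where does it stop surviving? The numbers are experimental findings, and the evidence is thin. It can take about 25 mg/kg, varying with colony and lot, so 10 is probably too low. Only about a quarter of Casp11 knockouts may survive that challenge, and Tlr4 knockouts can take two days to succumb.

I'd therefore pilot 15, 25 and 35 mg/kg in PBS in primed wild types, Tlr4 knockouts and Casp11 knockouts, following them beyond 48 hours. Fix the lowest dose at which Tlr4 knockouts reliably reach the endpoint while Casp11 knockouts keep some advantage over wild types. Don't lower it to widen that advantage. If no dose does both, survival can't isolate caspase-11.

Then size the main study for partial rescue, and compare compound with vehicle in Tlr4 knockouts too. Protection there cannot come from blocking TLR4.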